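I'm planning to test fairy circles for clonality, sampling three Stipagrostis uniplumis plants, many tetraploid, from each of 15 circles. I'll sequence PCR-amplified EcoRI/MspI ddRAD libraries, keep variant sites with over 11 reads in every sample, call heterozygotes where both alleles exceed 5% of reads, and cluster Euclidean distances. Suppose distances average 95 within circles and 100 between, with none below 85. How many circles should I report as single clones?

Clonemates should differ only by genotyping error and rare somatic mutations. Error does not cancel between the two comparisons: it adds to both squared distances and pushes their ratio towards one. The question is whether it could push that far.

The 5% threshold is permissive, since one wrong read among 12 to 19 creates a heterozygote, and PCR duplicates can amplify mistakes. However, typical within-circle pairs could be clones only if error supplied about 90% of the between-circle squared distance (95²/100²). Even the closest possible pair would need about 72%. At credible variant sites, miscalls should affect roughly a few percent of genotypes, whereas distinct individuals commonly differ at tens of percent. Requiring 12 reads in all 45 plants also means most retained calls will be considerably deeper. Error would dominate only if the variant list consisted largely of artefacts.

Tetraploidy adds the opposite risk of missing an allele present in one of four copies. At 12 independent reads, that happens about 3% of the time (0.75¹²), and less at greater depth. Duplicates raise this somewhat, but it remains far short of what is needed, and the low threshold helps retain these alleles.

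The number to report is zero of 15 circles. No pair approaches identity, and the slightly smaller distances within circles fit local seed dispersal among distinct individuals. A few independently prepared duplicate libraries would document the error floor. Three plants suffice to reject a single clone per circle, although they cannot exclude some clonal neighbours.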